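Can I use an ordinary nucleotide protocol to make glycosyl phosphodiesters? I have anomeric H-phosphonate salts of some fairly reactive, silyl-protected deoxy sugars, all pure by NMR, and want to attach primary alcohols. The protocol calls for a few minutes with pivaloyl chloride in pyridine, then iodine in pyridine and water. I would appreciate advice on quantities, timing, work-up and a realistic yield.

Change the solvent to 2,6-lutidine, and remember to change it in the iodine solution too. Once activated, an anomeric phosphorus group leaves readily from sugars like yours. Surrounded by pyridine, a large share can turn into the N-glycosyl pyridinium salt, and either step could be responsible. Lutidine still serves as the base, but its two methyl groups impede attack on the sugar.

Strip toluene from your salt and vacuum-dry it overnight. Take it up in dry lutidine at 1–2.4 mL per 0.1 mmol, add 4–5 equivalents of alcohol and give it ten minutes of stirring. Then add 2.5–4.5 equivalents of pivaloyl chloride drop by drop at room temperature, choosing the top of that range for plain alkanols.

Do not work it up after a few minutes. In this solvent you need about 22 hours, so check samples by ³¹P NMR. Proceed as soon as coupling is finished, because cyclic disiloxanes open on prolonged reaction.

Chill to 0 °C, add 1.5 equivalents of iodine dissolved in 50:1 lutidine/water (1 mL per 0.1 mmol), and stir for an hour. Destroy excess iodine with thiosulfate in triethylammonium bicarbonate buffer, then extract with chloroform. Run a silica column in 0–10% methanol/chloroform with 1% triethylamine, repeating if necessary. A final buffer wash gives the stable triethylammonium salt.

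Look for phosphorus at about −2 ppm in CDCl₃, coupled to the anomeric proton by 6–7.5 Hz. Large peaks at −5 or −9 ppm mean pivaloyl phosphonate or pivaloyl phosphate, respectively. In that case, retry with less solvent, five equivalents of alcohol and 2.5 of acid chloride.

Around 40% is realistic. The evidence covers just one protected azidoarabinose, and the improvement over pyridine has not been measured, so try a little of each sugar first. Pyridine remains fine for non-anomeric H-phosphonates and often for less reactive, acylated sugars.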